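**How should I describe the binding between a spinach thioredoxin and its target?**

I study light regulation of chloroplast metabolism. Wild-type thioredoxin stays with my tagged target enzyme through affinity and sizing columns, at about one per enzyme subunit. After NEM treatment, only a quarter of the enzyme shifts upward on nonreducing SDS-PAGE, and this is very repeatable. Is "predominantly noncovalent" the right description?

**Best answer:** Your data support only "at least a quarter covalent." Thioredoxin has a resolving cysteine right beside the one that bonds to its target. If the folded complex keeps NEM away from it, it can release the target during denaturation. You would get the same low answer every time, even with extra NEM. The evidence for this comes from a narrow set of protein disulfide isomerase complexes, so test it in yours.

Change the resolving cysteine to alanine, repurify, and check the molar ratio on a reducing gel. Give mutant and wild type 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer at 95°C for 5 minutes. From equally loaded lanes, work out 1 − (nonreduced enzyme monomer ÷ reduced enzyme monomer).

A much stronger adduct at the same position suggests that your original sample lost bonds. Follow up by mutating the target's linking cysteine to see whether stable enzyme stops retaining thioredoxin. Publish the ratio and both gel values, since the mutant can also accumulate an ordinarily fleeting intermediate.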